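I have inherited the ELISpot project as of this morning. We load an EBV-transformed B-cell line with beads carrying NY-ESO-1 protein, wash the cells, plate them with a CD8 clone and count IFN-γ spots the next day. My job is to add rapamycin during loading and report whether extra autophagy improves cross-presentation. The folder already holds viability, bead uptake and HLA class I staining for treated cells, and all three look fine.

Ordinarily I'd compare bead spots with and without drug, but that confuses processing with general suppression. Even washed out, rapamycin can reduce responses to ready-made peptide, despite inducing autophagy and leaving those three checks normal. I'll plan for fewer spots and pilot it, since the evidence is slim.

Every dose and vehicle needs minimal-peptide wells, matched to the beads below saturation. Across experiments, I'll test ln(drug/vehicle) for beads minus ln(drug/vehicle) for peptide. Assuming suppression scales both equally, only a difference that uptake cannot explain counts towards processing.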